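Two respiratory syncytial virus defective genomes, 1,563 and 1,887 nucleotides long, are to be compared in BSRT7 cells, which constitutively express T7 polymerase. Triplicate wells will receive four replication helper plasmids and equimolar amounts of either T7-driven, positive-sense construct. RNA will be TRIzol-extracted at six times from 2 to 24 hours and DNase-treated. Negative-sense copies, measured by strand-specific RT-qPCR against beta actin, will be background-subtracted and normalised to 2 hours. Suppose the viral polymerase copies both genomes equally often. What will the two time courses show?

The two time courses should rise together and overlap within experimental error. Both start at 1 by definition, climb slowly while the helper proteins accumulate and the RNA is encapsidated, and then rise more steeply, reaching similar fold increases by 24 hours.

T7 polymerase keeps transcribing both plasmids throughout, so we might wonder whether that could pull the curves apart. Its product, however, is positive-sense, whereas the assay counts the negative-sense copies made by the viral polymerase, with background subtracted. Continued transcription does supply more template and so contributes to the rise, but it does this for both constructs, which are given in equimolar amounts to the same cells with the same promoter and helpers. Even if one plasmid steadily yielded a little more RNA, that constant factor would cancel on normalising to its own 2-hour value. To separate the curves, the ratio of their supplies would have to shift substantially over time, and a length difference of 324 nucleotides, only seconds of work for T7 polymerase, gives no reason to expect that.

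Length does not inflate the signal either, because each genome provides one qPCR target whatever its size. Any fixed difference in detection cancels in the same normalisation, and beta actin corrects for the amount of RNA recovered.

With equal copying, the 1,563- and 1,887-nucleotide genomes will accumulate with essentially the same kinetics.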